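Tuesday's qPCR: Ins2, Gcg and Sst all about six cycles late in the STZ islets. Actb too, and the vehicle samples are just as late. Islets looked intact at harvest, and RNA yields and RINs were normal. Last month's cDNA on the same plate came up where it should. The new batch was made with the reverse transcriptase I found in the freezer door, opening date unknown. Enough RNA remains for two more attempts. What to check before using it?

Suspect the reverse transcriptase first. Everything shifted about 64-fold, while the RNA looks good and the old cDNA clears the qPCR.

1. Check the RT setup for omitted primers or dNTPs, wrong buffer, RNA dilution or incubation temperature, and compare cDNA dilutions with last month's.
2. Run Tuesday's cDNA neat and at 1:10. A gap well under 3.3 cycles suggests inhibition, so clean up the RNA.
3. Using expendable RNA, compare the suspect enzyme with a fresh one, using fresh reagents and a no-RT control. If only the suspect is late, bin it. If both work, suspect Tuesday's reagents or setup.

Then try one vehicle sample with the proven mix before committing the rest. Half your usual input costs only one cycle and stretches two attempts to four.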